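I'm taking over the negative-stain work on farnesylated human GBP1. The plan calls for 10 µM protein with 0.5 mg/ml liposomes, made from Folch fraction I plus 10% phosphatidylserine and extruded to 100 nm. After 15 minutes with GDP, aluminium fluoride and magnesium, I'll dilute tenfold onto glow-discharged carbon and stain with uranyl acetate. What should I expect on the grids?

Before picturing anything, I should ask where the lipid anchor can go once it's exposed. A membrane is one refuge, but the middle of a protein cluster is another. When both are open, switching a protein on tells me only that it will assemble, and an attractively charged surface may still lose.

For GBP1 the clusters are orderly enough to fool me. Face-on they're discs about 59 nm across, with a hub and an outer ring, and side-on they're short tubes striped every 8 nm or so, though stain may shift those sizes. Expecting coats, I'd label them small coated vesicles and membrane tubules, and greatly overestimate binding.

I couldn't deduce the winner, but the reported behaviour on Folch is mostly free polymers between bare vesicles, so that's my prediction. Our extra phosphatidylserine doesn't rescue binding, and neither does PI(4,5)P2. Brain polar lipid extract gives coats, and 25% cholesterol restores binding to Folch. Nobody knows why, and other labs' results are mixed, so I need to test our lipids.

I'll add a polar extract reaction and a liposome-free one, and photograph the gaps between vesicles as carefully as their edges. I'll also measure FRET from Alexa Fluor 488 near the C-terminus to 0.5% rhodamine-PE. I'll write "coat" only where activation raises FRET and a fringe roughly 28 nm thick follows the vesicle.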